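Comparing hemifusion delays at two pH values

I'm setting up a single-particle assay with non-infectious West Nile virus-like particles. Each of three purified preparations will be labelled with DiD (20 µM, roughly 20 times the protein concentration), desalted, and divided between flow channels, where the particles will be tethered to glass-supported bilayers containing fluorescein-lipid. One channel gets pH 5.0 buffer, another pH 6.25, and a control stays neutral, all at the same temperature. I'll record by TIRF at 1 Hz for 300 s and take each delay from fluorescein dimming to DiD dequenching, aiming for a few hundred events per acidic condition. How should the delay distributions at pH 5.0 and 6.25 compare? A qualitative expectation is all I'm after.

Your delay covers the time needed for protonated E dimers to separate, insert their fusion loops and form enough neighbouring trimers to merge the outer leaflets. Lower pH increases the supply of activated E. At pH 6.25 you are near the activation threshold, whereas at pH 5.0 activation should be largely saturated and later rearrangements set the pace.

DiD deserves a thought because it becomes part of the membrane being measured, and self-quenching amounts could alter packing or reduce fusion competence. However, the 20-fold excess describes the labelling mixture, and not all of that dye will insert. Desalting removes solvent and much of the free dye, and each labelled preparation supplies both channels. DiD could shift absolute delays, but reversing the comparison would require it to inhibit much more strongly at pH 5.0. Its charge doesn't change over this range, so that is unlikely.

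The fluorescein-lipid also responds differently to your two buffers. With a pKa around 6.4, somewhat shifted at a membrane, it will dim less completely at pH 6.25, and it bleaches as well. Still, the drop from neutral should be a clear step against gradual bleaching. A timing error of a frame or two matters for the fastest events but is unlikely to conceal a substantial shift in delays.

Finally, tethering could restrict some E proteins at the contact site. That constraint is shared between channels, and holding particles next to the bilayer before acidification helps them engage it before acid inactivates them. Your neutral channel will show whether the surface or illumination causes dye transfer by itself.

Expect shorter, more tightly grouped delays at pH 5.0, and a broader distribution with a longer tail at pH 6.25, where a smaller fraction of particles should hemifuse. The 300 s window may trim the slowest pH 6.25 events, which would understate the difference without changing its direction.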